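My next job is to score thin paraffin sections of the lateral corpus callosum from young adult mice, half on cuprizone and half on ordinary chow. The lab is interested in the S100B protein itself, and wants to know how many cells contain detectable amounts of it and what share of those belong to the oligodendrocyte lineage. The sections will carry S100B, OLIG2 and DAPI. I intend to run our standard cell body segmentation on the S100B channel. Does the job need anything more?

An S100B count includes only cells with detectable S100B, and those are not the same set as the astrocytes. In the lateral callosum of mice like these, the stain can miss a third or more of GFAP-positive cells, with or without cuprizone. If I were being asked for astrocyte numbers, I would need GFAP to detect the missing cells.

But the lab's question is about S100B-expressing cells themselves. A GFAP-positive cell without detectable S100B properly falls outside my count, so the marker matches the question. Oligodendrocytes that label with S100B belong in the total, and OLIG2 lets me tally that lineage separately.

I'll fix the lateral sampling positions, keep the staining and imaging settings identical, and score with the diets concealed. For each mouse, I'll calculate S100B-positive cells per square millimeter and the fraction of them that are also OLIG2-positive. The panel needs no additions, so I'll run the standard segmentation and report the results as S100B-positive cells.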